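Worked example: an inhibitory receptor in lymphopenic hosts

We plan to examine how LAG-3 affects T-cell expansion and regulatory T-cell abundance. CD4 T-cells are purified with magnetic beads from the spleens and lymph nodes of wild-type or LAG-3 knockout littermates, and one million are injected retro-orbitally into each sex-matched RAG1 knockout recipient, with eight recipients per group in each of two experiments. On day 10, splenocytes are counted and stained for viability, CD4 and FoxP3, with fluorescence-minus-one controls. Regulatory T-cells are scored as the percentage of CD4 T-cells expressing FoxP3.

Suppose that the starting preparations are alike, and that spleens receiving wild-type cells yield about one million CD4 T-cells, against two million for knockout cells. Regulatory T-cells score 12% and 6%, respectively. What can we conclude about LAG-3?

The regulatory T-cell score is the number of FoxP3-positive cells divided by the number of CD4 cells. It therefore falls either when regulatory cells become fewer or when other CD4 cells become more numerous. Fluorescence-minus-one controls help place the gate, but cannot distinguish these causes.

If LAG-3 had no effect at all on regulatory cell abundance, and the total doubled through conventional cells alone, the percentage would halve. That is exactly the result. Twelve percent of one million is 120,000, and 6% of two million is also 120,000. Meanwhile, FoxP3-negative cells rise from 880,000 to 1,880,000, or about 2.1-fold. The denominator accounts for the entire fall in frequency.

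The total count also needs care, because it reflects survival and homing as well as division. Extra proliferation is a plausible consequence of losing an inhibitory receptor, but one splenic count establishes only accumulation. Since both transferred subsets lack LAG-3, the increase could arise within the conventional cells or from weaker suppression by the same number of regulatory cells.

The supported conclusion is that LAG-3 on donor cells restrains conventional CD4 T-cell accumulation in the lymphopenic spleen about twofold, with no apparent change in regulatory T-cell number at day 10. Regulatory cells are diluted, from about one per seven conventional cells to one per sixteen, and the data do not show impaired generation or maintenance. Absolute numbers of both subsets should be reported for each mouse. Transferring congenically marked conventional and regulatory cells in crossed genotype combinations would show where LAG-3 acts.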